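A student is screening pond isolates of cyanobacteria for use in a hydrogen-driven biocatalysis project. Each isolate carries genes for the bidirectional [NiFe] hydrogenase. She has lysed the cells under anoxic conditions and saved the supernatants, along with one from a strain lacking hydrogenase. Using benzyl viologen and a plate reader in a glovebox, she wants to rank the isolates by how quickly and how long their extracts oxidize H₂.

**Question 1. What should she do before filling the plate, and why?**

She should desalt each extract and then add reduced glutathione. Despite the glovebox, untreated supernatant may reach only half the attainable rate and quit in roughly half an hour. Desalting probably removes inhibitors or residual oxygen, and thiol probably aids reactivation, although neither explanation is proven.

Working anoxically, she washes a 5 mL desalting column with 25 mL of 50 mM phosphate, pH 6.8, containing 10% glycerol. She loads 0.5 mL, elutes in about 2.5 mL and measures protein. She then dilutes to 0.5 mg/mL with fresh glutathione at 2.5 mM final. Old stocks oxidize and can depress rates.

**Question 2. How does she obtain comparable activities?**

She mixes one volume of extract with ten of H₂-equilibrated buffer at 30°C, giving 1 mM benzyl viologen, and reads 545 nm for about 200 minutes, adjusting protein to keep readings linear. Viologen reduced with titanium(III) citrate in the same plate supplies the calibration.

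Activity (µmol H₂/min/mg) = blank-corrected slope per minute × assay mL ÷ (2 × absorbance per mM × mg protein in the well).

Because lags could distort the ranking, she reports 0–30 minutes, the steepest 30 minutes and 120–150 minutes.

**Question 3. What must she check before trusting the ranking?**

The treatment is not established across species, so she compares untreated, desalted and fully treated portions for each isolate. She also tries 2.5 mM glutathione in the assay mix, where the thiol otherwise becomes diluted.

Neither thiol alone nor hydrogenase-free extract should reduce the dye. Adding that extract to prereduced viologen reveals reoxidation, which can flatten traces while the enzyme still works.

Any sample that met air is suspect. Glutathione at 10 mM gives slow, partial recovery, but slightly inhibits unexposed material.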